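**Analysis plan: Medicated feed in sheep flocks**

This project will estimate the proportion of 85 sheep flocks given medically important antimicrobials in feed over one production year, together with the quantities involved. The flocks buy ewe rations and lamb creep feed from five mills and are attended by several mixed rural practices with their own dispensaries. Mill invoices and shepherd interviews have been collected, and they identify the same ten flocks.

**Sources.** Ten flocks will be treated as a provisional minimum. Premix from a practice dispensary generates no mill invoice, and shepherds may overlook brief treatments at lambing. We will therefore collect every attending practice's sales records and prescriptions, whether electronic, handwritten or carried over from the previous year. Shepherds will be asked again, specifically about veterinary products mixed into feed or milk.

**Flock count.** Each prescription will be classed as filled by a mill, filled by a practice or unfilled. Deliveries will also be traced back to prescriptions. Any purchase or reported use will qualify a flock, while unfilled prescriptions will be tabulated separately.

**Quantities.** Grams of drug will equal feed kilograms × mg/kg ÷ 1000, prorated to the year and expressed per ewe-year. Agreement between sources will be examined separately for medically important drugs.

**Limits.** Invoices and interviews may jointly miss around half of users, but that expectation rests on sparse cattle evidence. We will measure the shortfall in these flocks and apply no multiplier. Purchases will not be taken as proof of administration.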